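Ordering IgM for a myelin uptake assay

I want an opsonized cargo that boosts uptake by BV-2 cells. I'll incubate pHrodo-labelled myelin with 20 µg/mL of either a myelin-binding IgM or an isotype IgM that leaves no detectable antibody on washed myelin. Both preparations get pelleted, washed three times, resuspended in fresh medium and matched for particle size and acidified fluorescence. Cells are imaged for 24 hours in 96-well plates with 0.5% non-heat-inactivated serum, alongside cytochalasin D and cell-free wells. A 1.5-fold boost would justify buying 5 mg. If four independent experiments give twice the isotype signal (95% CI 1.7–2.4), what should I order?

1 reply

Your purchase depends on whether twice the pHrodo signal means more myelin inside the cells. With IgM, the first suspect is agglutination, since larger clumps settle faster and deliver more dye per engulfment. You have matched particle size and acidified fluorescence after washing, though, so neither bigger nor brighter cargo is a good explanation. The cell-free wells cover fluorescence developing in the medium over 24 hours, and cytochalasin D shows how much signal arises without actin-dependent uptake.

Next, something in the antibody stock, such as endotoxin or preservative, could change how BV-2 cells behave. Three washes and fresh medium leave little soluble carryover. Coating could conceivably alter phagosome acidification too, but both cargoes should reach acidic compartments well within your imaging period, making a sustained doubling from pH alone much less plausible than extra uptake. The absence of isotype antibody on washed myelin is what you want here, because your comparison is between coated and uncoated cargo handled identically.

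Then there is the serum. IgM generally promotes phagocytosis by fixing complement, and 0.5% serum supplies rather little, although yours has not been heat-inactivated and microglia can make some components themselves. That would have been worth examining after a negative result. With a reproducible doubling, the conditions evidently suffice. You would not know which receptor was responsible, but you are buying a reagent to increase uptake, and it does that job whichever receptor the cells use.

That leaves the size of the effect. Your interval comes from four independent experiments, and even its lower limit of 1.7 clears the 1.5 threshold you chose beforehand. Further repeats would narrow the estimate with little chance of changing the decision.

If you get those numbers, order the 5 mg of the myelin-binding IgM you tested. At 20 µg/mL, that makes 250 mL of coating mixture. I would be quite confident of a useful boost under the same assay conditions, and I see no need for another experiment first.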